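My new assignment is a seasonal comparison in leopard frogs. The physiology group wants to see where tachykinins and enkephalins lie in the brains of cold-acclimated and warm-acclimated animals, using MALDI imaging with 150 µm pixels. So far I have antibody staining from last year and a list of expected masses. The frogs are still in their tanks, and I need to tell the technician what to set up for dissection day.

I need the peptidases permanently disabled, and even prompt snap-freezing leaves them able to act when sections thaw. So I'll request a conductive stabilizer, already at 95 °C, start each unfrozen brain within a minute of decapitation, heat it right through, and freeze it afterward. Rodent experience suggests several times more signal for many intact peptides, with little harm at this pixel size. Frogs may differ, so I'll check a few heated brains against frozen-only ones, looking for stronger parents, weaker fragments and usable anatomy.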